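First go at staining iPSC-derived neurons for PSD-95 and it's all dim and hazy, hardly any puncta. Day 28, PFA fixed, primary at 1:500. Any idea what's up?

My best bet is that PFA is masking the epitope. The postsynaptic density is tightly packed, and crosslinking keeps antibodies out. Young cultures are a close second, and you may have both problems.

1. To improve access, cut fixation to 10 minutes in 4% PFA with 4% sucrose at room temperature, followed by 0.1 to 0.2% Triton for 10 minutes. Compare that with methanol alone for 10 minutes at -20°C, which often gives crisper puncta. For coverslips already fixed, try pH 6 citrate at 90 to 95°C for 10 minutes, though neurons can lift.
2. There may be few mature synapses yet. Day 28 is early for many differentiations, especially without astrocytes. NGN2 neurons on glia often have puncta by then, while small-molecule protocols can need 6 to 10 weeks. The fix is more time or astrocyte co-culture.
3. The antibody or dilution may be unsuitable. Try 1:100, 1:250 and 1:500 overnight at 4°C after an hour in 5% normal serum. K28/43 is a well-validated mouse clone if you need to switch.
4. The imaging may be blurring them. Puncta are only about half a micron across, so use a 60x or 63x oil objective, #1.5 glass and confocal stacks. Pick isolated dendrites, since clumps and thick Matrigel add haze.

The quickest way to sort this out is to compare short PFA and methanol on sister coverslips, co-stained for MAP2 and synapsin, with a no-primary control. If methanol brings out puncta, it was fixation. If synapsin is sparse too, suspect immaturity. Haze without primary points to the secondary or autofluorescence.

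Synapsin appears before PSD-95, so good synapsin alone doesn't prove maturity. Borrow a three-week rodent neuron coverslip if you can, because puncta there show that your protocol works. Homer1 is a good fallback that usually stains well after PFA. Whichever you use, count only puncta that sit along MAP2 dendrites next to synapsin.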